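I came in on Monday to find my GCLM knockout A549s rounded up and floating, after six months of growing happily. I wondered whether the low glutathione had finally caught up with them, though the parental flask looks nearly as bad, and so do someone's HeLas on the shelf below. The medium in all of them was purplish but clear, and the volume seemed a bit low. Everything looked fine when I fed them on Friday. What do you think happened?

My best bet is that the incubator lost its CO2 over the weekend. Purple medium is alkaline, which is what happens to bicarbonate buffer without CO2, and a day or two of that will detach cells. With the parentals and HeLas also affected, the knockout isn't to blame, and clear purple medium argues against bacterial contamination.

These are the causes I'd check, in order:

1. The door was ajar or its seal leaked. This would explain both the lost CO2 and the evaporation, and may have emptied the cylinder too. Check the latch, gasket and alarm log, and ask who was in.

2. The gas supply failed, perhaps with a dry water pan adding to the damage. Check the cylinder gauge, valves and tubing, replace what is needed, and refill the pan with sterile water.

3. A sensor has drifted. If everything looks normal, measure CO2 and temperature independently, because the display can be wrong and overheating would also increase evaporation. Recalibrate or book a service if they disagree.

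For a quick test, put a dish of the purple medium in a working incubator. If it returns to red within a couple of hours, CO2 loss fits. A dish of fresh medium in the suspect incubator will show whether the fault persists.

Move the cultures to a reliable incubator now and warn the other users. Give any attached cells fresh, warm, equilibrated medium. Spin the floaters at 200 g for five minutes, check them with trypan blue, and replate them in a smaller flask if a useful fraction is alive. Adding 1 µM ferrostatin-1 for a few days may help the knockouts recover. You should know within 48 hours whether they will reattach.

If you have frozen stocks, thaw both knockout and parental cells, since this stress could select odd survivors and six months is a long run anyway. If you don't, nurse these back, recheck GCLM loss and mycoplasma status, and bank them promptly.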